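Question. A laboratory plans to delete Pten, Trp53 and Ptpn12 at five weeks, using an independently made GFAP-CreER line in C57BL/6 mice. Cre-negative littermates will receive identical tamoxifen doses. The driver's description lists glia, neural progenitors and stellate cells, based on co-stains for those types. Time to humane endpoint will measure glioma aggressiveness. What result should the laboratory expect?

Model answer. Tamoxifen toxicity is the obvious worry, but both groups receive the same doses.

The weaker point is that one marker stands for a population without alternatives having been examined. Anything else carrying it gets attributed to that population. Chromatin researchers meet this problem when they track the silencing complex HUSH through its subunit MPP8, which also binds independently and can increase where the complex is lost.

Here GFAP stands for glia, so every early endpoint would be blamed on glioma. Tumors from an unlisted lineage would exaggerate its apparent aggressiveness.

Earlier endpoints are plausible, but their cause is open. One mainly FVB GFAP-CreER line recombines in sparse skin endothelium, giving almost fully penetrant angiosarcoma with these three deletions, despite no skin vascular lesions with Pten/Trp53 alone. For a different line, this is only a suspicion. Test it in identically induced reporters and uninduced controls by staining for CD31, especially in skin, and searching the vessels for labeled cells. Score about 3,000 endothelial cells per site across several mice. If any are labeled, inspect the aging cohort for dark skin lesions.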